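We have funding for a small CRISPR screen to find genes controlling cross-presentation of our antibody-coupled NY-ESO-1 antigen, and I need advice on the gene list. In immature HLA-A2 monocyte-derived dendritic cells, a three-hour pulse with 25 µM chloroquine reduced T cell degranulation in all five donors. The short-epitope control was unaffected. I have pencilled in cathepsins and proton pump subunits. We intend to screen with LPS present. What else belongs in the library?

Two uncertainties could leave you screening the wrong genes. Chloroquine can reduce surface HLA-A2 while the short-epitope response holds up, probably because excess peptide saturates the T cells. Also, your pilot lacked LPS, which can make presentation of an antigen proteasome-dependent. Settle both before buying guides.

1. Split each donor's cells between no LPS and 100 ng/ml LPS delivered with the antigen. Avoid overnight prestimulation, which can sharply deplete uptake receptors such as DC-SIGN.
2. Within each half, compare vehicle, 25 µM chloroquine, 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor. Start the drugs 30 minutes early and maintain them through the three-hour pulse.
3. Most importantly, stain sister wells from every condition for HLA-A2 and viability. For each donor, calculate (drug fluorescence − background)/(vehicle fluorescence − background). Bafilomycin would need this too.
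4. Find the short-epitope concentration that gives the same response as your conjugate, and compare drug with vehicle there. This supplements the stain.
5. Wash, add T cells promptly and measure CD107a/b after 45 minutes, since reversible inhibition can wear off. Collect overnight interferon-γ as well, which may reveal an LPS enhancement that the early assay misses.
6. Use only drugs that preserve HLA-A2 and viability to choose genes. Where HLA-A2 falls, the loss could explain little or all of the inhibition, however many donors agree.

Let the LPS half determine the library. If both proteasome inhibitors suppress presentation, confirm with TAP blockade or a cytosolic export assay, then include proteasome, TAP and export candidates. Cathepsin S sensitivity justifies keeping endosomal proteases, and you may need both sets.

The HLA-A2 effect has little replication, and the LPS effect may not extend to your conjugate. If staining and dilute-epitope responses both survive chloroquine, your proton pump candidates are reasonable.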